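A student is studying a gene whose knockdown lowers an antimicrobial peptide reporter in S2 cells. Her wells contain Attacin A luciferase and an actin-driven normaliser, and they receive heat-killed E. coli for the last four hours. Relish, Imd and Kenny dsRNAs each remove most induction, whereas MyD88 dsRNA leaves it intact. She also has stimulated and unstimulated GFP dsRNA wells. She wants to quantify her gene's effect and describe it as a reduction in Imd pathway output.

Start with what produces the light. Reporter counts are approximately L = a × n × p, where a is a detection constant, n is the effective number of transfected cells and p is promoter activity. Normaliser counts are N = b × n, provided the knockdown spares the actin promoter. The ratio R = L / N therefore equals (a / b) × p. Dividing by the control cancels the constants:

Percent activity = 100 × R(knockdown) / R(induced GFP).

Putting the unstimulated ratio in the numerator gives the value for complete loss of induction.

This quantity measures promoter activity, so it identifies a pathway only if we know what drives the promoter. That becomes a problem when Spätzle drives a Drosomycin reporter in S2 cells. There, p depends on Relish as well as Dorsal, while PGRP-LC, Imd, Tab2 and Kenny are dispensable. Relish is then invalid as a negative control, and upstream knockdowns must decide the pathway. Laboratories do not all agree on that pattern, so anyone using that assay should check it in their own cells.

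Here, however, heat-killed E. coli drives Attacin A. This is the standard Imd assay, and her upstream knockdowns agree with it. Relish dependence has its ordinary meaning, and she can proceed as usual.

1. She checks that the candidate dsRNA has not collapsed the normaliser, which would undermine the ratio.
2. She calculates R for every well and converts it to percent activity.
3. She compares the candidate with the unstimulated baseline, keeping Relish as a blocking control and MyD88 as the specificity control.
4. She reports a reproducible decrease as reduced Imd-dependent Attacin A induction.
5. She confirms it in infected and uninfected flies with several target genes, since Attacin A and Diptericin need not respond alike.

Her intended interpretation stands.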